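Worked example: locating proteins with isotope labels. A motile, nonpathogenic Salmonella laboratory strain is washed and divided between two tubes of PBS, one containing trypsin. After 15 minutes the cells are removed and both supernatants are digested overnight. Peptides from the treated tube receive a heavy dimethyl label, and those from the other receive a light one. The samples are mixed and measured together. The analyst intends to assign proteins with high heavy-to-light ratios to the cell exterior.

A high ratio shows that recovery depended on the protease, which is insufficient to locate a protein. It is tempting to expect secreted proteins at a ratio near one. However, a soluble exported protein such as FlgM may appear almost entirely in the heavy channel, despite digestion of both supernatants. Trypsin may alter export, liberate cell-associated material or improve survival through cell removal. All of these would act before labelling, so mixing the samples cannot cancel them.

First annotate each protein as surface-anchored, secreted or cytoplasmic, without looking at its ratio. Then use enrichment to support exposure among the anchored proteins. List enriched secreted proteins separately under protease-dependent recovery. Check ribosomal proteins and elongation factor Tu in both channels, and ask whether the secreted hits follow them across replicates. Where the light signal is missing, report it as undetected instead of imputing a fold change.

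Support for this behaviour is limited, and its mechanism is unsettled. Immunoblots of pellets and supernatants offer a way to follow release directly.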